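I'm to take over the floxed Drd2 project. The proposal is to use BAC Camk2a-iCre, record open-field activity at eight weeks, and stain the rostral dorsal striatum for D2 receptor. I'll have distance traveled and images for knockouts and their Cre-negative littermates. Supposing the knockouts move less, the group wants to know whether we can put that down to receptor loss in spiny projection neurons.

Cholinergic interneurons also express D2, and this line recombines in some 80% of them, so I should expect deletion in both populations. An overall drop in staining would hide what happens in such rare cells. I'll label choline acetyltransferase alongside D2 in matched sections from both genotypes, count cholinergic cells per square millimeter, and score each for receptor. Normal numbers without receptor would mean deletion in surviving interneurons. I'll keep them as candidates for any slowing and plan a more selective deletion before we name the responsible cells.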